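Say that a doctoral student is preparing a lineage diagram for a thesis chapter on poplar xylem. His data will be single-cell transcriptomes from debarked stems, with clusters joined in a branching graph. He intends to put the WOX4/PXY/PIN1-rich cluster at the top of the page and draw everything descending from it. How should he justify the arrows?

He should verify the top cluster's identity first. Sequencing captures snapshots, so a connection A–B fits both A→B and B→A. The root decides which. If his marker-rich cluster is actually rays, that lineage could be drawn upside down. Reports are scant and differ by laboratory, so his own cells must answer.

He should compare photosynthesis and meristem-initiation expression across clusters, ideally also matching whole transcriptomes to microdissected rays, vessels and fibers. Photosynthesis alone means putative rays, and mixed signals mean no arrows. Only a meristem-high, photosynthesis-low cluster should go on top as his proposed origin.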